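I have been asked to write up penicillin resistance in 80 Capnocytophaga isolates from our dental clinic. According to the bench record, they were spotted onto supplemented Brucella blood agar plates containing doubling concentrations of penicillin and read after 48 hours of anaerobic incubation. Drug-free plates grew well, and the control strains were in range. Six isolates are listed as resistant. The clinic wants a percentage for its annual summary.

Six is a small count, so I should think about how it was obtained. With anaerobically grown Capnocytophaga, I would distrust a low penicillin figure from gradient strips, which tend to read the minimum inhibitory concentration (MIC) too low. Resistant isolates then pass as susceptible, and I would have to retest the susceptible group by agar dilution before calling resistance uncommon.

Here, though, the penicillin was in the agar, at a different concentration in each plate. That is agar dilution, so these are already reference MICs. No strip was involved, and the growth and quality controls give me no reason to repeat anything.

I can do the ordinary calculation. Six divided by 80 is 7.5%, with a 95% Wilson confidence interval of roughly 3% to 15%. I will give the clinic the count, percentage and interval, along with the medium, incubation conditions and breakpoint. I will also say how the isolates were collected, so that readers know which patients the figure describes. The summary can go out with the data we have.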